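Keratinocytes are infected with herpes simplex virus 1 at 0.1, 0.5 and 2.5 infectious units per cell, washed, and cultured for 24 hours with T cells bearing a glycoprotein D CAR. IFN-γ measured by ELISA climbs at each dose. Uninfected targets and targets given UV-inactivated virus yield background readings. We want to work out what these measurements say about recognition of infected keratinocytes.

Begin with what the receptor encounters. A dose d produces C(d) cells displaying glycoprotein D and V(d) free virions displaying it too. Cytokine output is therefore

Y(d) = f(C(d), V(d)).

Cell recognition means that f(C, 0) exceeds f(0, 0). But C and V grow together, so Y could climb even if the CAR responded only to V. Uninfected wells remove both inputs. Washing leaves later progeny untouched, and inactivated inoculum yields no progeny to test.

The input we can readily isolate is V. Combine 50,000 T cells with purified virions at zero and 0.5–8 infectious units per cell, omitting keratinocytes, and assay supernatant after 24 hours. Compare specific CAR, irrelevant CAR and non-transduced cells, using anti-CD3/CD28 as the positive control. A response unique to the specific CAR indicates virion recognition.

Next, measure culture supernatant genomes by qPCR at each dose and match virion-only wells to those counts. If f(0, V) approaches f(C, V), particles could explain the signal. Their difference cannot be taken as the cellular contribution, since f need not be additive.

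Evidence about C must consequently come from another measurement, such as glycoprotein D staining on unpermeabilised keratinocytes together with specific lysis.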